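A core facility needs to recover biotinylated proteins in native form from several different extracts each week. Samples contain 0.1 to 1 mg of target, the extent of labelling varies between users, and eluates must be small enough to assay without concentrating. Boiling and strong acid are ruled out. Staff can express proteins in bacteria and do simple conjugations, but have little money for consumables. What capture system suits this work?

I would make a reusable resin from a streptavidin variant engineered to bind biotin reversibly, such as SAVSBPM18. It releases proteins with free biotin at neutral pH, and bacterial expression keeps the cost low. Ordinary streptavidin binds too tightly for native elution.

Couple the purified protein to NHS-activated agarose at about 5 mg per ml of resin, in amine-free buffer near pH 8, then quench and wash. Anchoring it to dextran beads through a fused binding domain saves purification and orients it better, but the beads can saturate at so little ligand that you need a larger bed, giving a larger eluate. They may also hold singly biotinylated proteins too weakly. The ranking can vary with the support, so compare resins by ligand density multiplied by targets bound per ligand.

Start with 0.2 ml of resin for small samples and 0.5 to 1 ml for the largest, measure capacity with biotinylated BSA, and load to about 80% of it. Matching the bed to the sample is what keeps eluates concentrated.

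Have users remove free biotin by desalting or dialysis, since it competes for the resin. Bind for 30 to 60 minutes at 4 °C and wash with ten bed volumes of PBS. Add one bed volume of 5 mM biotin in PBS, with the pH checked, leave for 15 minutes and spin it out. Repeat two or three times, keeping the fractions separate so you can assay the strongest. Wash extensively to remove biotin before reuse, store cold with azide, and dedicate a column to each user to limit carryover.

Heavily labelled proteins attach at several points and elute less readily, so test both lightly and heavily labelled standards first. If recovery is poor, try longer elution, 10 mM biotin or a less densely coupled resin, and ask users to aim for one or two biotins per protein. Include an unlabelled extract as a control, because naturally biotinylated proteins will also bind.

Tamavidin 2-REV is another reversible binder that expresses well in E. coli. Commercial monomeric avidin, eluted with 2 mM biotin, is better if you need to start immediately, although it costs more and needs an acid wash between samples. If users can change their label, desthiobiotin or a cleavable biotin linker allows gentle release from ordinary streptavidin, and cleavage copes best with heavy labelling.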